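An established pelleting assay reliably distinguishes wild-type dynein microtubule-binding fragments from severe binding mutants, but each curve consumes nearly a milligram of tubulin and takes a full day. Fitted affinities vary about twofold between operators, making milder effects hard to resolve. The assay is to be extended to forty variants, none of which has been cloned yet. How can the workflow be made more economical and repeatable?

Miniaturize the assay, read it by fluorescence, and reserve full curves for the variants that need them.

Order all forty as sequence-verified clones in the existing fragment backbone with a monomeric GFP tag, keeping the stalk boundaries identical because helix register affects affinity. Before placing that order, confirm that tagged wild type and one severe mutant behave as before. Purify in parallel from 25 to 50 mL cultures and spin out aggregates.

Screen about 50 nM fragment in 25 µL at zero microtubules and roughly 0.3, 1 and 3 times the wild-type Kd. For a Kd of 2 µM, that uses about 22 µg of tubulin per series, or under 3 mg for all forty in triplicate. Read a fixed volume of supernatant in a plate reader, which eliminates pellet resuspension and densitometry, both likely sources of operator variation. Include 0.1 mg/mL BSA to limit adsorption.

Use one tubulin lot, measure polymer concentration daily, and fix the salt, temperature, timing and fitting script. Report affinities relative to wild type from the same spin. Have two operators test shared microtubules first, since any remaining disagreement points to handling.

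Then run eight-point curves on mild or borderline variants, using independent preps. If rotor capacity becomes limiting, multiwell TIRF uses even less tubulin but takes longer to establish.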